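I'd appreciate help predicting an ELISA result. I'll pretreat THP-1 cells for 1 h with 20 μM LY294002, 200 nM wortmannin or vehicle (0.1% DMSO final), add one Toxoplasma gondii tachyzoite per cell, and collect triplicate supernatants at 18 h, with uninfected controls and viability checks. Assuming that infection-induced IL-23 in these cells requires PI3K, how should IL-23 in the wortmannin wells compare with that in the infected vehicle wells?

Wortmannin pretreatment was established largely in short assays of leukocyte signalling, where the response finishes before the drug decays. An 18 h infection lacks that property, because wortmannin is unstable in culture medium and little will remain by harvest. However, it inhibits PI3K covalently, and 200 nM is well above the low nanomolar concentrations needed for class I enzymes. One hour should inactivate most of the existing pool, so recovery requires new protein. To erase the effect, PI3K would have to recover early enough for a delayed response to catch up completely. Parasite contact, invasion and initial cytokine transcription occur within the first hours, while inhibition should still hold, and the supernatant integrates secretion over the whole period. Late recovery is therefore more likely to leave some residual IL-23 than to restore the full amount.

The method also assumes that the cells tolerate the solvent. DMSO can dampen cytokine release, but 0.1% is ordinarily well tolerated by THP-1 cells. More decisively, the infected vehicle wells contain the same concentration, so any solvent effect is already in the comparator. It would matter only if it nearly abolished induction, which is unlikely and would be evident against the uninfected controls.

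Given the assumed PI3K requirement, IL-23 in the wortmannin wells should be clearly lower than in the infected vehicle wells, moving toward the uninfected baseline without necessarily reaching it. The more stable LY294002 should also lower it, although the two reductions need not be equal.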